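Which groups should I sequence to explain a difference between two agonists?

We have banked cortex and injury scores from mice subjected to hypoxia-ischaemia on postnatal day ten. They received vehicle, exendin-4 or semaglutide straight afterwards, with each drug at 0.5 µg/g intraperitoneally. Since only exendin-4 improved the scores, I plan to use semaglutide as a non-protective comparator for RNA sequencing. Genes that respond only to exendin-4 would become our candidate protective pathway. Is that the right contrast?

Establish that semaglutide really is non-protective before paying for libraries. Your dose can send an injured pup's blood sugar down within 30 minutes and hold it there for 24 hours or more, sometimes fatally. The same amount of exendin-4 is not expected to do this. Because hypoglycaemia aggravates the lesion, both drugs might activate the same protective pathway, and your gene list could largely reflect glucose deprivation and which pups survived.

Tally the deaths in each group, then run a fresh injured cohort, since healthy pups may tolerate the drug differently. Read glucose for all treatments before injection and at 0.5, 2 and 24 hours. Include vehicle, 0.5 µg/g semaglutide and a single 0.25 µg/g dose, splitting each into supplemented and unsupplemented groups. Begin supplementation with 2 mg/g glucose by mouth, and give more if repeat readings stay low.

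Sequence tissue from a regimen with normal glucose and no extra mortality, alongside controls given matching support. This explanation is unproven and rests on a single strain, so test it by asking whether your original dose outperforms vehicle once both groups receive glucose.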